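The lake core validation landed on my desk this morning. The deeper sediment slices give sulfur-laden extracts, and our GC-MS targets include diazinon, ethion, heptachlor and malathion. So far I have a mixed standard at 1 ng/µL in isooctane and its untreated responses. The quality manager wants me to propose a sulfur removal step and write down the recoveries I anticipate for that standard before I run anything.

I nearly wrote that a night over copper would wipe out much of all four. That would be borrowing the behavior of fine powder for a reagent I can buy in millimeter-sized pieces. For properly washed granules kept cold, my forecast is recovery in the mid-to-high eighties, with little separating the four. That removes my reason for taking on the more laborious tetrabutylammonium sulfite procedure.

My proposal will specify high-purity copper at 10–40 mesh, freshened with concentrated hydrochloric acid. Nine rinses follow: the first three are ultrapure water, the next three methanol and the last three dichloromethane. Portions of about half a teaspoon go in until one stays untarnished. The vials are refrigerated overnight and get extra copper if darkening continues.

I will run triplicates and a treated blank, introduce internal standard afterward, and calculate recovery as 100 × normalized treated response ÷ normalized untreated response.

My forecast rests on limited evidence and does not extend to heating, longer contact or the cores themselves. For those, I will spike a real extract, deduct its native content, and look for remaining sulfur at m/z 64 and 256.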